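Read a brain slice recording hastily, and you might call a cell a mature myelin maker because it carries the marker CC1 and has a linear electrical response. But younger cells, which have made no myelin, already pass both tests. You need separate evidence, such as sheaths. A rule that distinguishes two populations may quietly admit a third.

Now try an immunology problem.

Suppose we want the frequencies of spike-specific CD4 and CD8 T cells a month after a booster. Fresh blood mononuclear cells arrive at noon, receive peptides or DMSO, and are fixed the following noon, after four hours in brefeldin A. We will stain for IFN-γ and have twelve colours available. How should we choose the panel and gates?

We are again inferring identity from a trait, and every other population with that trait will inflate our answer. IFN-γ is our CC1, and cells activated at second hand are our youngsters. Count them, and we exaggerate vaccine memory.

Which cells are they? That you have to be told. Over 24 hours, IFN-γ from genuine responders switches on NK, γδ and mucosal-associated invariant T cells, or MAIT cells, and these can become the majority of producers. You can't subtract them, because the DMSO well never starts the process, and you can't gate them away with CD69, because they raise it too. So take live CD3+ singlets, which drops NK cells. Discard TCRγδ+ cells, then Vα7.2+CD161-high MAIT cells. Only now gate CD4, CD8 and IFN-γ, treating the control identically.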